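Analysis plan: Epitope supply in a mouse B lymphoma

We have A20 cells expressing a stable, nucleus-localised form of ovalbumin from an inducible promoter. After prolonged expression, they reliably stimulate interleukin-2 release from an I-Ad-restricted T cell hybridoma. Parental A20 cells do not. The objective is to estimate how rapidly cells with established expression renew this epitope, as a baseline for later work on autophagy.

The primary endpoint will be time to half recovery after acid stripping. Time from induction will not be used, because accumulating the source protein can add days.

Presenting cells will be washed in PBS and held for 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. Although class II is considered resistant to brief washes, this treatment can eliminate its recognition on human lymphoblastoid cells, which then present again. Transfer to mouse cells is unproven. A pilot must therefore show near-background recognition, survival in reculture and stimulation by peptide-pulsed stripped cells. Otherwise, we will adjust the exposure.

After neutralisation in complete medium and repeated washing, cells will be recultured with inducer. Stripped and unstripped samples taken at 0, 3, 6, 12, 24, 48 and 96 hours will be fixed in 1% paraformaldehyde and quenched in 0.2 M glycine, for 10 minutes each, then washed.

Recovery will be (stripped − parental)/(unstripped − parental), using interleukin-2 responses that peptide titration shows to be below saturation.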